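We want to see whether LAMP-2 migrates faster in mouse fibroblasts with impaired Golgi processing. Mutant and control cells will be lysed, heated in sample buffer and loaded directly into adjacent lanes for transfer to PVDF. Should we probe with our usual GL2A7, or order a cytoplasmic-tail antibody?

Gel-to-gel variation might worry people, but adjacent lanes dispose of it.

You are comparing chemical variants with a single probe, and a variant missing the recognised feature would appear scarce or absent. For GL2A7, that concern arises after PNGase F has removed whole N-glycans, when the lane can be blank instead of showing the core protein. Labs disagree on this, so anyone doing that digest should test the clone, and use an antibody validated on the product to show the shift.

Your samples, however, reach the gel undigested. GL2A7 remains useful on such lysates, including those whose glycans are incompletely processed, so a purchase would add nothing to this comparison. Use GL2A7 under your normal conditions, and compare the mutant band's position with the control's at around 100–110 kDa.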